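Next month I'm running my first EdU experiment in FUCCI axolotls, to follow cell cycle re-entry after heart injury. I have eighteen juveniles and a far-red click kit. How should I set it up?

I'd use one EdU pulse before each harvest, at three times after injury.

1. Allocate four injured animals and two shams to each of 7, 14 and 21 days, matched for size. This favours finding the response window. For firmer statistics, use two times with five injured and four shams each.

2. Inject EdU intraperitoneally under anaesthesia at about 10 µg per gram, keeping timing and water temperature constant. Harvest three hours later for an S phase snapshot. If you want cumulative re-entry, give repeated doses instead.

3. Double-positive nuclei in axolotl FUCCI can be G1/S or G2/M, and a short pulse misses both. To split them, label for longer than G2 plus M (try 24 hours), scoring unlabelled ones as G1/S and labelled ones as G2/M. This may not hold in heart, so pilot it. Lengthen the pulse if mitoses are unlabelled, and shorten it if many mVenus-only (G0/G1) nuclei label.

4. Rinse out blood, fix in 4% PFA overnight at 4°C, cryoprotect in 30% sucrose and cut 10 to 12 µm sections. Collect intestine as an EdU positive control.

5. Test staining on spare tissue beforehand, because the copper in the click reaction can quench fluorescent proteins. Either image FUCCI before clicking, or stain afterwards with anti-GFP and anti-RFP antibodies that recognise your reporters.

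6. Score border zone and remote myocardium separately on at least three sections per heart, treating each animal as one replicate.

Plan how you'll identify cardiomyocytes, since epicardial and blood cells also label and DAPI takes your fourth channel. On some sections, give the red channel over to a myosin stain such as MF20 after confirming that the native red is quenched or bleached.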